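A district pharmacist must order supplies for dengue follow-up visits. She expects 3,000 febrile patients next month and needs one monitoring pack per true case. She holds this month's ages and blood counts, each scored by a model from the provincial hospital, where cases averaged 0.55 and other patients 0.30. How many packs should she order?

The usual approach infers the case fraction from the scores, which confuses differences between sites with differences in disease frequency.

To see why, let π be prevalence. Patients are a mixture of cases with mean score a and non-cases with mean score b, so the overall mean is m = πa + (1 − π)b. Borrowing the hospital's means gives π = (m − 0.30)/0.25.

Now suppose later presentation raises district scores by 0.025 in both groups. The estimate rises by 0.025/0.25 = 0.10, or 300 unnecessary packs. More unlabelled records cannot remove this error. Expectation-maximisation borrows the same assumption of unchanged groups, and using m itself pulls towards hospital prevalence.

She therefore needs diagnoses. If k of n randomly chosen patients are laboratory-confirmed, k/n estimates π with variance π(1 − π)/n, however the scores have shifted. A 95% margin d then requires n = 3.84π(1 − π)/d².

Testing about 400 gives an order of 3,000k/n, with a sampling margin of at most about 150 packs. She should add a reserve and resample as the season moves on.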